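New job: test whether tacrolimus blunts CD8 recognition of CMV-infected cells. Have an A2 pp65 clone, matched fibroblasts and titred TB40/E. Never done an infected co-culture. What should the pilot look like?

Make the first run a drug-free check that your clone sees infected cells, since CMV downregulates HLA-A2 and an A2 pp65 clone added 48 hours after TB40/E infection may give no signal to inhibit. Ask which TB40/E you have, as BAC4 derivatives lack US2 through US6, but even those can go unseen, probably because US11 is enough when pp65 supply is modest. This varies between labs, so check timing and dose with your own clone.

Working at BSL-2, seed 15,000 fibroblasts per well in flat-bottomed 96-well plates. Infect at MOIs of 1 and 5 for two hours, then wash, staggering infections so that 6, 24 and 48 hour targets are ready together. Early targets may work better because incoming pp65 can be presented before evasion takes hold. Run triplicates with mock cells, T cells alone, and peptide-pulsed mock and infected cells (1 µM for an hour, then washed). Borrow pp65-rich AD169 as a positive control. Stain spare wells for IE1, aiming for at least 70% at 24 hours.

Use the clone 10 to 14 days after restimulation, rested overnight without IL-2. Add 30,000 cells per well with anti-CD107a, add brefeldin A and monensin after an hour, and harvest at six hours to stain for viability, CD8, IFN-gamma and TNF. Take forward a condition giving roughly 20 to 60% responders. If TB40/E targets work only when pulsed despite good infection, add the clone at infection without secretion inhibitors and measure supernatant IFN-gamma at 24 and 48 hours. Otherwise use higher-avidity T cells, AD169 or a virus lacking US2 through US11. You can pretreat fibroblasts with 100 U/mL IFN-gamma for 48 hours before infecting, but don't count on a rescue. If pulsed mock cells fail too, check the clone and the A2 typing.

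For the second run, preincubate the T cells for one to two hours with tacrolimus at 0, 0.1, 0.3, 1, 3, 10 and 30 ng/mL, and keep it present during co-culture, with DMSO constant at 0.1% or less. Include targets with a limiting peptide dose for comparison. Expect cytokines to fall more than degranulation, and repeat on three separate days.

When interpreting the curve, remember that clinical troughs of 5 to 15 ng/mL are whole-blood values, mostly bound in red cells, so the same concentration in medium is a much stronger exposure.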